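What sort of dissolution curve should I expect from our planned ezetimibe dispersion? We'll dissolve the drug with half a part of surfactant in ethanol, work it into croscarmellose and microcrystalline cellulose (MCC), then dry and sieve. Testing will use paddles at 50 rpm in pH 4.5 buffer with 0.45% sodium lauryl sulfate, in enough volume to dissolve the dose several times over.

Most people would ask whether the medium will saturate, but you have capacity to spare. Prediction is harder because your diluent is in the paste as it dries. Drying can reshape such a mixture, and the curve then reflects the whole particle as well as the drug within it.

With MCC as that diluent, release can move either way, and unexplained differences between labs make any forecast tentative. For ezetimibe under your conditions, be prepared for less than half to dissolve in ten minutes, which may be worse than a dry blend. That can happen with a highly soluble, mostly amorphous preparation, so you might decide that solvent loading is useless.

You could see about twice as much dissolved by postponing the MCC. Work the solution into roughly 2.5 parts croscarmellose by itself, give it a day at 40 °C, collect the 0.3–0.85 mm fraction, and then mix in around ten parts MCC. Find your own ranking by testing this beside a dry blend and your planned preparation, keeping composition and granule size the same for both dispersions.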